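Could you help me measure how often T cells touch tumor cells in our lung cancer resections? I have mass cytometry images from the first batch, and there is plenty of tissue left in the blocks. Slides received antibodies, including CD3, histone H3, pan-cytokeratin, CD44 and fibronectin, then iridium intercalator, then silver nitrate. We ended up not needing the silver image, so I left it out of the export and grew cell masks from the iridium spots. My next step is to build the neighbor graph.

Retrieve the silver channel first. Silver nitrate, even at 10 µM, can form mixed flakes with previously applied iridium. Your export would retain their iridium, potentially creating false cells that add contacts or separate true neighbors.

Overlay silver, iridium and histone H3, looking for specks with both metals but no H3. Calculate the Pearson correlation between per-cell silver and iridium means, and locate the objects driving any positive relationship. How severe this gets is not established, so your images must decide.

If you find flakes, recut those blocks. Omit silver from all further iridium staining. After antibodies, wash twice with Tris-buffered saline, intercalate for ten minutes, wash in buffer for five, dip in doubly distilled water and dry overnight at room temperature.

For boundaries, use your well-stained cytokeratin, CD44 and fibronectin channels. Subtract each channel's 0.5th percentile, divide by the gap between its 99.5th and 0.5th percentiles, clip to between zero and one, and average. Segment with that composite and nuclei confirmed by H3, then build your graph.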